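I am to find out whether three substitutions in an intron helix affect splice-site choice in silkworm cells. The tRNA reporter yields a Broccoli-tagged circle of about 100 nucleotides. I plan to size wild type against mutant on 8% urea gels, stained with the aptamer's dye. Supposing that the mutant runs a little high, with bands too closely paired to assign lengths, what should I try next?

Confusion with abundant cellular RNAs is the obvious worry, but the dye picks out the tagged molecules.

What bothers me more is that I would be inferring length from speed, in molecules whose sequences also differ. Anything moving through a mesh is sorted by shape and charge as well as size. Denaturants are meant to remove differences in shape, but a closed ring may keep some of its fold.

My three new bases will sit inside the ring. If they alter its folding, I could credit it with extra nucleotides, and read paired bands as two splice sites. A longer gel would be the natural next attempt, but better separation would leave the cause just as uncertain.

In a fly reporter, a few substitutions can reproducibly slow the circle with its junction unchanged, and circles giving one junction sequence can run as a doublet. Conformation or base modification is probably responsible, though neither is proven. For silkworm this is only a suspicion, so my next step is sequencing. I will reverse transcribe both RNAs, amplify with divergent primers, and align several clones from each to its own precursor, looking for gained exon bases or lost intron bases. Until then I can write only "slower migration, cause undetermined". If the junctions match, I will report no detected change in splice sites, and offer conformation or modification as possibilities.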